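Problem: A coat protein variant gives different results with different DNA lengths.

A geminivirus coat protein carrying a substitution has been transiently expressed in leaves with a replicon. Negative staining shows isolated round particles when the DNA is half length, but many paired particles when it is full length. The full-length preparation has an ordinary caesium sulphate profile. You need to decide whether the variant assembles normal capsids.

Likely cause: The pairs may be doubles, two separate isometric shells lying together. These can be abundant with full-length DNA even when the protein cannot form the geminate interface. A true geminate is one capsid of 110 subunits, whose halves each lack a pentamer where they fuse. Both forms band similarly because buoyant density depends mainly on the ratio of protein to DNA. Neither a normal gradient nor a high pair count therefore establishes correct assembly.

Remedy: The decisive step is inspecting the junction.

1. Express variant and wild type in the same system at each DNA length, using replicons that express no coat protein. Virus from a natural infection is a poor control, as it is almost all geminate, whereas separately expressed wild type also makes doubles and singles.

2. Process all samples identically, because doubles appear to fall apart readily.

3. Set criteria on wild-type images and score blind. Count a geminate (G) only where a straight line spans the particle's whole width. Two rounded outlines without that line are a double (D). List singles (I) and ambiguous particles separately.

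4. Calculate G/(G + D + I) and G/(G + D). If none of n particles is geminate, quote 3/n as the approximate 95% upper limit.

5. Compare two-dimensional class averages with a known geminate structure if junctions are indistinct. Elongated particles tend to lie flat in stain, so three-dimensional confirmation may require cryo-EM.

6. Revisit the half-length samples. Finding only singles suggests a defect if wild type makes geminates there. Outside the begomoviruses, this check may yield no particles at all.

Interpretation: Doubles and singles alone, beside a control with geminates, indicate intact shell formation and a disrupted interface. True geminates at the control frequency mean the substitution is tolerated.

Caution: The mutant evidence is narrow and qualitative, and the counting scheme is unvalidated. Use step 5 to check important calls.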